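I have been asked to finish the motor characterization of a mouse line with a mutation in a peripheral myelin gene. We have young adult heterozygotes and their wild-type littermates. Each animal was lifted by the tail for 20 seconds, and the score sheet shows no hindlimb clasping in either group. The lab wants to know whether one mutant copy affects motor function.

Writing "no motor phenotype" today could misclassify affected animals, because the sheet only establishes that nothing clasped within 20 seconds. A mouse with mild neuropathy can hold its legs apart for a minute or two before they drift together, whereas most wild types stay spread for six minutes.

So I need ethical approval to film one unbroken six-minute suspension per mouse, from a fixed support with the abdomen visible, stopping for distress. I cannot assume that several short lifts would reveal the same thing.

With genotypes hidden, I will measure the angle between the hindlimbs at 1–2 and 4–5 minutes. My rule, reasonable but unvalidated, will be to draw lines from tail base to heels every ten seconds, skip twisting or climbing, and average within each window. Each mouse's late angle is my primary outcome, and late minus early describes its closure.

Those windows come from one model at one age, so I will also plot every minute and check that our wild types stay open. Any narrowing will need support from rotarod and nerve conduction.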